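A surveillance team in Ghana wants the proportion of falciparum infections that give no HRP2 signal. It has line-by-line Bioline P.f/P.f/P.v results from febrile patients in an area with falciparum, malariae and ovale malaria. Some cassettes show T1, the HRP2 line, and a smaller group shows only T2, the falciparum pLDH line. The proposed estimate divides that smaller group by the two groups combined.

Start with what generates a lone T2. Let F, M and O count detectable single-species falciparum, malariae and ovale infections. If a fraction d of falciparum shows only T2, it contributes dF results.

Malariae and ovale make no HRP2, but their pLDH can bind at T2, apparently in most infections. Using working rates of 0.86 and 0.8, they contribute 0.86M + 0.8O identical results. Hence:

Falciparum share of T2-only results = dF / (dF + 0.86M + 0.8O).

Suppose F = 2,000, M = 100, O = 50 and d = 0.01. The share is 20/146, or about one in seven. The proposed estimate becomes 146/2,126, nearly 7%, against a true 1%.

Whenever dF is small, even uncommon species can dominate this group. Since d is the unknown being sought, the cassette cannot justify even a tentative falciparum assignment. Code T2 alone as "malaria positive, species unresolved", perform four-species PCR, and admit only its confirmed falciparum cases to the numerator and denominator.

The working rates are uncertain, particularly for ovale and at low densities, and laboratories report conflicting findings. Replace them with each PCR-confirmed species' local T2-only fraction.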